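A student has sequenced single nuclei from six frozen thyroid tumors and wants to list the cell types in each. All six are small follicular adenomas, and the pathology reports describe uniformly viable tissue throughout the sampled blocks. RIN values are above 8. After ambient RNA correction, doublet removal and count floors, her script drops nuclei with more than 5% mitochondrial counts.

Nuclei contain no mitochondria, yet tissue that was dying inside the patient can yield mitochondria-rich nuclear profiles with good RNA.

**When does this make a 5% cutoff unsafe?** It does so in necrotic tumors, where those profiles may include much of the malignant population. There, filter near 50%, then judge them by clustering and tissue evidence.

**Does that apply here?** No. These blocks are uniformly viable, so excess mitochondrial counts most likely reflect carryover during preparation.

**What should she do?** She should keep the 5% cutoff, then normalize, cluster and annotate as usual.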